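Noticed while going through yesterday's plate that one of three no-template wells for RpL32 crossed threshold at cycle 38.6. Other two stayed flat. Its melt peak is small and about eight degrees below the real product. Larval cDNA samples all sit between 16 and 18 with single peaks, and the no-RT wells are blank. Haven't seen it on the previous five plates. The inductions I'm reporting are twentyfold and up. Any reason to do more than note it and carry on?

No, note it and carry on. A very late signal in one of three wells, with a small melt peak eight degrees below the product, is almost certainly primer dimer. Contaminating template would melt with the real product, and your blank no-RT wells and single sample peaks are reassuring too.

Even if it were template, it is more than 20 cycles behind your samples, or roughly a millionth of their signal, so it cannot affect a twentyfold induction. Record the Cq and melt temperature, and keep the plate's data.

I'd only revisit it if no-template wells start coming up regularly, creep into the low 30s or show a peak at the product's temperature. Then use fresh water and a new primer dilution.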